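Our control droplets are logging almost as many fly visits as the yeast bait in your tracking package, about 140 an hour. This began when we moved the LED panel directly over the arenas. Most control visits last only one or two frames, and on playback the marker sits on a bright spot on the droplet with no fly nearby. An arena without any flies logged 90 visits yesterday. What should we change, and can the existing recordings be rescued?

The tracker is counting the LED panel's reflection as a fly, and the recordings can very probably be rescued, because these false visits are much shorter than real ones.

For new recordings, move the panel back, or light the arenas from the sides at a shallow angle until the bright spot disappears from the camera's view. If it has to stay overhead, put polarising film over the panel and a polariser on the lens, rotating it until the glint fades. Lighting from below also works well with translucent arenas. Lock exposure, gain and focus, then film fresh bait and control droplets without flies for an hour. Both should log close to zero.

For the existing recordings, keep the originals and work through these steps:

1. Use yesterday's fly-free video to see how long false visits last, and set a minimum duration just above nearly all of them. Half a second to one second is a sensible start, and you can apply it to exported visit durations.
2. Remove the short events before merging any separated by brief gaps, or repeated flickers may become one long visit.
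3. If false visits remain, retrack accepting only fly-sized objects darker than the background, where your settings allow, or require each track to enter from outside the droplet zone. Masking the bright spot is a last resort because it can hide feeding flies.
4. Apply identical rules to bait and control. The yeast droplet probably glints too, but at a different rate, so don't simply subtract 90 from the counts.
5. Score about six ten-minute clips by hand, covering both droplets early and late in the recordings, since reflections change as droplets dry. Check for missed real visits as well as surviving false ones.

If the filtered counts still disagree with yours, count flies on each droplet by eye in one frame every 30 to 60 seconds. Whichever method you use, apply it to any older recordings you want to compare with these.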